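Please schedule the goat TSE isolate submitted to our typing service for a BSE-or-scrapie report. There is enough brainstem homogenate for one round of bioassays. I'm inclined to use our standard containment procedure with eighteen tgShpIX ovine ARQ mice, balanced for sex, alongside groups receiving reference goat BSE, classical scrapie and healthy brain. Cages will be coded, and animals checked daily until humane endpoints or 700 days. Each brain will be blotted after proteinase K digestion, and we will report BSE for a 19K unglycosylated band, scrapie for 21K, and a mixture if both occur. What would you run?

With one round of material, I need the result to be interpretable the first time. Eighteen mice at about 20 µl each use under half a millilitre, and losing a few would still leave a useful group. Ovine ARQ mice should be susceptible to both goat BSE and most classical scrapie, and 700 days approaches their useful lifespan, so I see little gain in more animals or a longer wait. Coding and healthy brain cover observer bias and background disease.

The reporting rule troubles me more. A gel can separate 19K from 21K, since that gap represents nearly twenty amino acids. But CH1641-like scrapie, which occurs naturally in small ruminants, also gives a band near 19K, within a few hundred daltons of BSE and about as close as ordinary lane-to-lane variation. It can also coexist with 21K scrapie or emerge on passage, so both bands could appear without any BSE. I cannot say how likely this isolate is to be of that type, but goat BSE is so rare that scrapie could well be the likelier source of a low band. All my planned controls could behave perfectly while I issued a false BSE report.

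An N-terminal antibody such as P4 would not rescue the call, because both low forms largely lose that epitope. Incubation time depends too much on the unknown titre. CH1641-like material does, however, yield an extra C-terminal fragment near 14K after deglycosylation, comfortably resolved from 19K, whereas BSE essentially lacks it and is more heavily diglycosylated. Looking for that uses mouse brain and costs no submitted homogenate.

Those blots would still all come from one kind of mouse. If passage can change the pattern, what independent evidence would separate the isolate's properties from the host's? Giving the same homogenate to several lines would help, because each receives the same titre. No argument predicts their responses, which had to be learned by inoculation. Pure BSE sometimes yields 21K in tgShpIX, and it tends to transmit worse in ovine VRQ mice than in ARQ or bovine PrP mice. That profile rests on limited evidence, so my references must reproduce it.

I will schedule all three lines under standard containment, each with the planned controls, and compare attack rates and survival. Every positive brain will be typed individually, including glycoforms and the 14K fragment. A VRQ disadvantage with BSE-like blots in bovine mice will support BSE, even alongside a few 21K ARQ brains. A scrapie report will require both transmission and blots to agree. Conflicting results or weak transmission throughout will be inconclusive.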